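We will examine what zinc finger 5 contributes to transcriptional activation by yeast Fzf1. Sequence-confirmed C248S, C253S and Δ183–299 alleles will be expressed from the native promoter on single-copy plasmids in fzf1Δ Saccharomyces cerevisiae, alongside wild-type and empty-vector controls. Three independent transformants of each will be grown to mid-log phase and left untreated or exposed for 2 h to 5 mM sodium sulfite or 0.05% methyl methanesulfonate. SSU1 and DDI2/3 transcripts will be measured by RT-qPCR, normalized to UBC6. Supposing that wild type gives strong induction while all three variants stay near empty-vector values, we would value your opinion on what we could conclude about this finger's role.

Comparing each variant with wild type isolates the finger's function only if the cells contain similar amounts of otherwise intact Fzf1. A shared promoter and single-copy vector roughly equalize transcription of the alleles, and UBC6 corrects for RNA input. Neither equalizes protein folding or survival.

Replacing a zinc-binding cysteine with serine is expected to unfold the finger, which can expose the whole protein to degradation. The truncation removes 117 of 299 residues, far more than one finger, and could also destabilize it. Agreement among the three alleles therefore offers little protection, because all could fail for the same reason. Reaching empty-vector values would probably require a severalfold or greater loss of protein, but that is credible for such changes in a scarce transcription factor, and nothing planned measures it. Both stresses and both target readouts depend on Fzf1, so absent protein predicts exactly the same pattern as an inactive finger.

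Even a stable variant could differ from wild type in reaching the nucleus or occupying promoters. The retained N-terminal fingers make continued DNA binding plausible, so this is the lesser concern, but transcript levels cannot distinguish failure to bind from failure to activate once bound.

The result would show that these cysteines and the C-terminal region are needed for Fzf1-dependent induction of SSU1 and DDI2/3 under the conditions tested. It would not establish that finger 5 has a specific role in activation. The deciding addition is a western blot of identically tagged alleles, with and without treatment, after confirming that tagged wild type complements. Depleted variants would point to a role in stability and would need retesting at matched levels. Normal abundance, together with retained promoter occupancy by chromatin immunoprecipitation, would support a role in activation itself.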